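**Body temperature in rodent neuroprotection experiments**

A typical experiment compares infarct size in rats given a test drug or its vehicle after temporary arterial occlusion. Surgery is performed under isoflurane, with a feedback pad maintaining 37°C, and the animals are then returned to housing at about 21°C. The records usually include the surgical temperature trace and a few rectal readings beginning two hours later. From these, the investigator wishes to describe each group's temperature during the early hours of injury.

The natural first step is to join the surgical and later readings with a line, perhaps adding a rise for stroke fever. This skips the likely trough. Anesthesia increases heat loss and suppresses heat production, and regulation can remain impaired despite rapid clearance. Unwarmed rats, including controls, should be expected to reach about 34.5°C some 45 minutes after waking and to recover over a few hours.

Fever depends on hypothalamic involvement and cannot be presumed. Hypertensive rats may remain around 37–38°C after filament occlusion even with warming.

Because the dip has been characterized in animals without stroke, pilot both sham and stroke rats with implanted loggers sampling every five minutes, and note cage-side air temperature. Rest each cage half on a 37°C mat for about six hours. Continue logging to 24 hours, prolonging warming if necessary. Compare each animal's minimum, its timing and the time spent below 36°C. Equal groups may be equally hypothermic, and cooling is itself protective, so confirm any benefit under measured normothermia.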